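A genome analyst naturally assumes that a plasmid missing from both the assembled sequences and the assembly graph is absent. Yet both come from one simplification of the raw reads, which can discard a whole plasmid.

Likewise, two stained markers of broken DNA can fade together while the breaks persist, possibly because their common signalling pathway falters. In each case, one fault can produce two matching answers.

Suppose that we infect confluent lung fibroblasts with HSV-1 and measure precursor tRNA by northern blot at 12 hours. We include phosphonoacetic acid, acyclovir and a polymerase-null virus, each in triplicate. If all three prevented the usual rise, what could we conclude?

All three treatments stop one enzyme, so any further consequence of stopping it is common to them. The polymerase block corresponds to the simplification step or the signalling pathway: it leaves fewer templates, and therefore much less viral RNA. A response to abundant RNA would vanish three times over and be wrongly credited to replication.

We could conclude only that blocking the polymerase prevents induction. In fact, tRNA induction does not strictly require replication. An ICP4-deficient mutant, which cannot replicate but overproduces immediate-early transcripts, still induces it, possibly because enough viral RNA remains. Run that mutant alongside mock and wild type, verify its block by genome qPCR, and compare total viral RNA in every condition against spike-ins added before ribosomal depletion. One verified nonreplicating inducer outweighs any number of polymerase blocks.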